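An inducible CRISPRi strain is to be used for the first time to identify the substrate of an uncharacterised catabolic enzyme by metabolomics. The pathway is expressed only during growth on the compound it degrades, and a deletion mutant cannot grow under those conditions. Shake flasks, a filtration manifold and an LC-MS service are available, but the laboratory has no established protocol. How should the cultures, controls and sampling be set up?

Grow the strain on the compound, induce CRISPRi while the pathway is running, and sample as growth slows. The substrate should accumulate as the enzyme is diluted out.

- Run a growth pilot first. Inoculate adapted cells at an OD600 of about 0.01 to 0.02 and vary the induction time within early exponential growth so that slowing appears by 0.3 to 0.5. Depletion often takes three or more doublings, so back-dilute if needed. Inducing at inoculation can give less slowing and less intermediate, possibly because weakly repressed cells take over. This may not hold for every target, so include that timing for comparison.
- Use four independent cultures each of the knockdown and a non-targeting strain, both induced. Include uninduced knockdown, ideally a second guide, and medium and filter blanks.
- Sample before slowing, at its onset and about one doubling later, matching control ODs.
- Filter the equivalent of 2 mL at OD 1 and plunge the filter into 40:40:20 acetonitrile, methanol and water at −20°C within seconds. Skip washing, which can drain intermediates. Extract for 20 minutes, centrifuge and store at −80°C. Keep the filtrate too, since intermediates are often excreted.
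- Request untargeted high-resolution LC-MS in both polarities, with MS/MS and pooled quality controls. Agree on salt tolerance beforehand, and mention possible CoA intermediates, which may need a separate method.

Prioritise features that rise early while downstream metabolites fall. Earlier intermediates can also accumulate, so confirm with an authentic standard and purified enzyme.

If growth never slows, try stronger dCas9 expression, or pre-induce on a permissive carbon source, transfer to the compound and sample over several hours.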